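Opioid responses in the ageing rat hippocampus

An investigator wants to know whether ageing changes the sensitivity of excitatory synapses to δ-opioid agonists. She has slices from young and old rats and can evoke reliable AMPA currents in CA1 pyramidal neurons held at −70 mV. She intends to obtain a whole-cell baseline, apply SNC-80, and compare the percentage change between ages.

The comparison requires 100 µM spermine in the internal solution for both groups. Without it, native polyamines escape, calcium-permeable AMPA receptors become unblocked, and currents may climb to more than twice their initial size. The resulting plateau looks like a sound baseline. Yet δ agonists and tianeptine appear to act by removing this block, so an apparent age difference could reflect unequal washout.

Isolate AMPA currents with GABA-A and NMDA antagonists, and stimulate every 6–10 seconds as soon as the membrane ruptures. For each cell, divide the mean amplitude at 10–15 minutes by the mean over the opening 30 seconds. Values near one indicate stability. Then apply 1 µM SNC-80 and measure 10–20 minutes later, avoiding previously potentiated pathways.

Support comes chiefly from juvenile mice and varies between laboratories, so interleave spermine-free cells at each age to measure washout and drug dependence. Direct enhancement by µ agonists is less certain still. For these, add field recordings with inhibition intact and blocked, where loss of enhancement under blockade suggests disinhibition.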